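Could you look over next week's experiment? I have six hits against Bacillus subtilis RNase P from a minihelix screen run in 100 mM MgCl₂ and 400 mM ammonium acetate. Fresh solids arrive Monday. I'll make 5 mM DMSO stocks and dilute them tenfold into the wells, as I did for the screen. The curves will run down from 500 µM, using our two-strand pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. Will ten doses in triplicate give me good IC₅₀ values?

Ten doses will do, but leave those vials dry for now. Your design delivers 10% DMSO, which may leave little cleavage to inhibit. A holoenzyme that handles 30% in the salty minihelix assay can be limited to roughly 2% with your mimic and buffer.

1. This week, run the mimic without compounds at 0, 0.5, 1, 2, 5 and 10% DMSO. Find the highest level that preserves the solvent-free initial rate.
2. Size the stocks to that limit. Reaching 500 µM takes 25 mM stocks at 2%, or 50 mM at 1%.
3. If the hits won't dissolve that well, try 5 mM in PEG 200. Your tenfold dilution then gives 10% PEG, which can support these curves. Look for precipitate and repeat step 1 with PEG.
4. Pick a read time while product still accumulates linearly in the chosen solvent. Put solvent-free wells beside the vehicle wells so that any slowdown shows.
5. Check inhibition on a denaturing gel.

Keep the dose range wide, as potency could move tenfold or so either way.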